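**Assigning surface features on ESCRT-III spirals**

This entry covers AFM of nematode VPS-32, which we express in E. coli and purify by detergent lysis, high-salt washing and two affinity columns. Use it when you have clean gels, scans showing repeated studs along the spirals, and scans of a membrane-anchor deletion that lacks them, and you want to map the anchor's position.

1. Leave the studs unassigned at first. Bacterial lipid may survive purification, decorate each anchor and disappear with it, so spacing and deletion cannot identify them.
2. Extract every construct and a buffer blank with chloroform and methanol, because identical purification can leave unequal loads.
3. Check the extracts for phospholipids and detergent by mass spectrometry, since protein gels miss both.
4. If lipid appears, wash immobilized protein with CHAPS, remove the detergent and rescan. Confirm that spirals survive, as this cleanup needs validating. Studs that vanish and return with added lipid are probably lipid.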